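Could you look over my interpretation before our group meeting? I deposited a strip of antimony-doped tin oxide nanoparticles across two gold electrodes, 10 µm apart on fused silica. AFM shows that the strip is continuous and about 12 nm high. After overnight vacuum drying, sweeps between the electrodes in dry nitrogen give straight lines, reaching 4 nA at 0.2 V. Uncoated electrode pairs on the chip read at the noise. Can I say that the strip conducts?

Yes. A height of 12 nm would matter if a tip were pressing the particles against a conductive substrate. There, leakage can imitate conduction up to roughly 20 nm, and you trust only heights where insulating and conducting references separate. Labs report mixed limits, some far lower, so check yours if you ever measure that way.

Your current travels 10 µm sideways over silica, and empty gaps pass nothing detectable, so that cutoff does not apply. Fit G = dI/dV near zero bias as usual, and report about 20 nS, including contacts.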